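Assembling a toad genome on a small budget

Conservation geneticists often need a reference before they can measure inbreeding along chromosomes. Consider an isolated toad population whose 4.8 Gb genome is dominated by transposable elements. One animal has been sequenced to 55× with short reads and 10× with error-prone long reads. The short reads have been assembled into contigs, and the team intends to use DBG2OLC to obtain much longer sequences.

Fewer input contigs can yield a longer, more contiguous assembly. Contigs serve to match long reads, and collapsed repeats in the complete set create false matches. Plot depth against length, locate the single-copy band formed by long contigs, and keep only contigs exceeding 300 bp within it, initially at half to 1.5 times its central depth. This may eliminate most contigs and over a third of their bases, which the long reads can still supply. The benefit has limited supporting evidence, so judge N50 and total length against an otherwise identical unfiltered assembly.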